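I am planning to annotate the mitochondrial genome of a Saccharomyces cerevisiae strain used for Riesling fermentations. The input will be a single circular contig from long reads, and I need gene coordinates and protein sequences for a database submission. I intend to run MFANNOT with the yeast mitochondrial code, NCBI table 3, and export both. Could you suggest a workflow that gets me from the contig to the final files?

The usual approach is one table 3 run, but with that setting MFANNOT can choose AUA as a start codon and misplace many 5′ ends, probably because the table reads AUA as methionine. Check the starts before exporting anything.

1. Annotate your contig and the curated S. cerevisiae reference under both table 3 and table 4, the mold mitochondrial code.
2. Before editing, align the core genes from all four runs with curated homologs. Record each start codon and every shift, however small, upstream or downstream. The deciding pattern is an AUA start under table 3 that becomes the conserved AUG under table 4.
3. Where you see it, first try taking start and end coordinates from table 4.
4. Extract those coding sequences and translate them separately with table 3. The table 4 proteins would have leucine for threonine at CUN and isoleucine for methionine at AUA.
5. Manually correct remaining truncations and large extensions from intron errors or readthrough.

If your table 3 starts already match the homologs, submit that run. Where table 4 restores them, submit its coordinates with table 3 proteins.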